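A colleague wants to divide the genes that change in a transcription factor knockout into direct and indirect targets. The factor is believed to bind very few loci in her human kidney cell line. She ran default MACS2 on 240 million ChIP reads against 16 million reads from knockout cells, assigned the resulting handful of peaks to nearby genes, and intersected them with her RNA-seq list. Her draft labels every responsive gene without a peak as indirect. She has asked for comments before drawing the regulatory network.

The indirect labels depend on the peak list being complete, and this run cannot establish that. Her ChIP is fifteen times deeper than its control. MACS2 scales for depth, but scaling does not behave like drawing fewer reads, and a library this lopsided can give roughly half the peaks found in smaller subsets. Each lost site could put a direct target in the wrong tier of the network.

Above all, she should rebuild the list from random subsets near the control's depth. Starting with duplicates still present, she should draw about five subsets of 24 million reads, or 1.5 times the control. The fraction is 24/240, so the command is `samtools view -b -s 1.1`, with a new seed before the decimal point each time. Each subset is then called against the knockout at q = 0.05. If her original run has fewer peaks than these, it should no longer define the targets. That comparison matters because the effect is known from just one factor and an old MACS2 release, and its mechanism is uncertain.

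Next she should test completeness. After estimating fragment length L by strand cross-correlation, she should call each subset with `-p 0.001 --scale-to large --nomodel --extsize L`. These long, noisy lists go through irreproducible discovery rate (IDR) analysis in all pairs, and peaks consistently passing 0.01 are retained. If they match the default subset calls, the cutoff is probably not what keeps the list short. If they differ, she should vary the subset depth in search of a stable set.

Finally, she should inspect ChIP and knockout tracks at responsive and related genes, listing weak extra sites separately. A biological replicate or ChIP-qPCR against the knockout is needed because all subsets share one library's artifacts. She can then repeat the RNA-seq intersection, describing the remaining genes as having no detected binding.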